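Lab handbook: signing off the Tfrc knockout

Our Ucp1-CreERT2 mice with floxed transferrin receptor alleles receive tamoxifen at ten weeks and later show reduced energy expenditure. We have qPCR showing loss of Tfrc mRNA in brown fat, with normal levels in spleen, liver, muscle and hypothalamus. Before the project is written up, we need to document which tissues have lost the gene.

A qPCR panel comes from pieces someone chose to dissect, each averaged over all its cells. Small sites get omitted or diluted, however long the list. Ucp1-CreERT2 has one such reported site, a small fraction of choroid plexus cells.

1. Breed our exact driver to Rosa26-tdTomato before picking further PCR tissues, because fluorescence reveals places we would not guess.
2. Copy the experimental age, dosing and housing temperature, since these affect recombination. Include Cre-negative mice for background and uninduced carriers for leakiness.
3. Inspect organs widely, then section them. Preserve the choroid plexus, which is easily lost during dissection. Evidence for labeling there is sparse, so look for yourself.
4. Test each positive site separately for recombined Tfrc, because a reporter may recombine when our allele does not.
5. If loss at an extra site could alter energy expenditure, use local deletion or another driver to separate the explanations.
6. Name the exception so readers can judge it. Without a survey, write: "Reporter recombination has been described in a few choroid plexus cells with this driver. We did not examine that site."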